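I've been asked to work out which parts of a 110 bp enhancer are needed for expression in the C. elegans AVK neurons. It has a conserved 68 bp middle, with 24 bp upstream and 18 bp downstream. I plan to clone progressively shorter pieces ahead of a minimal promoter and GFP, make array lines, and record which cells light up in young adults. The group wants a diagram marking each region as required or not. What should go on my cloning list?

The list needs flank replacements alongside the truncations. A glowing 68 bp piece would tell me that this piece works in that vector, but the intact enhancer could still depend on its ends. That happens with the worm twk-16 enhancer. Its bare core labels DVA dimly, along with many other neurons, yet replacing either flank or both at constant length abolishes expression.

The core there might have a differently controlled activity, or it might work only through closer promoter spacing or a new vector junction. The cause is unsettled, and the evidence covers one enhancer, one promoter and one replacement per flank. For AVK, it is something I need to check.

First, I'll choose as my reference the shortest fragment that stays specific, even if it runs beyond the conserved block. Assuming that is the whole 110 bp, I'll build the bare core and three full-length variants, with the upstream 24 bp replaced, the downstream 18 bp replaced, and both replaced. Each replacement will match the original in length and base composition. Vector, promoter and orientation will stay the same.

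Next, I'll establish at least three lines per construct, picking them by transformation marker alone. Picking by GFP would discard the silent lines I need to know about.

Then I'll score the fraction of animals with AVK labeled and, separately, the fraction with other cells labeled. A difference from the reference counts only if it exceeds the variation among lines.

If everything matches, I can use the core in this reporter. If deletion and replacement do similar harm, the flanks stay. If they disagree, I won't have learned why, but I will leave "dispensable" off the diagram and do the finer mapping inside the intact element. All five constructs go on the list.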